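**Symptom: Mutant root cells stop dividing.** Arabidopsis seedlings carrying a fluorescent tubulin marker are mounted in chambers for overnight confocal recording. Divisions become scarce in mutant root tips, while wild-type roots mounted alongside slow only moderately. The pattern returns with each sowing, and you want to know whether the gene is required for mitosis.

**Possible cause:** The mutation may reduce tolerance of laser light or mounting. Recording wild type alongside cannot rule this out, and its own slowdown is a warning.

**Check:** Assign marker-carrying seedlings of each genotype to recording or to the growth cabinet, matching age and medium. Fix all four sets together and compare counts of anaphase and telophase cells.

**Action:** If unrecorded mutants still fall short of unrecorded wild type, ascribe that portion to the mutation. If sufficiently precise counts show no gap, report a defect that depends on imaging, reduce exposure or improve the chamber, and confirm that divisions return.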